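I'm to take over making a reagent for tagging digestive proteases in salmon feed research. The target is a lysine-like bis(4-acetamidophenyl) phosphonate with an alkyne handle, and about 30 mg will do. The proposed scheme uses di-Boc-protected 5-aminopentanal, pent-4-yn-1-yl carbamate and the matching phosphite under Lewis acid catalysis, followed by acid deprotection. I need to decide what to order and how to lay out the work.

If I simply ordered from this scheme, I would be counting on a condensation that gives 5% or less. The doubly Boc-protected aldehyde is the part to replace. With 5-azidopentanal, I can expect about 60–70% for this ester, alkyne included.

So I need 5-bromopentan-1-ol and sodium azide, heated in water at 80 °C for 18 hours. I'll extract into ether and wash away inorganic azide before any dichloromethane, acid or copper comes near it. The organic azides can explode too, which means small batches, a shield and no distillation.

Next comes Dess-Martin oxidation in dichloromethane, going from 0 °C to room temperature over 4 hours. For my phosphite, the condensation takes boron trifluoride etherate in acetonitrile for 16 hours at room temperature.

I must also leave 72 hours for reduction with polymer-supported triphenylphosphine in THF, with water to hydrolyse the intermediate, followed by filtration. A small pilot will tell me whether the alkyne and both aryl esters come through. I'll put the bromo alcohol, sodium azide, periodinane and resin on today's order.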